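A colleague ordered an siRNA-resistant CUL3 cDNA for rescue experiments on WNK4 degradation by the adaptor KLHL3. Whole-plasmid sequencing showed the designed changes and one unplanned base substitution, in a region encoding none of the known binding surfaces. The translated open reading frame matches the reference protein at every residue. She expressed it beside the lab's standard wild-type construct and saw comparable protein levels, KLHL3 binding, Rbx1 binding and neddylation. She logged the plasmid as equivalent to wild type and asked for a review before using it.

The usual way to clear a cullin construct is to check adaptor binding, Rbx1 binding and neddylation, and its weakness is that none of these measures substrate capture. That matters when an amino acid has changed. Even a conservative replacement far from known interfaces can leave assembly intact yet impair degradation, apparently by weakening the adaptor's binding to substrate. The evidence for this is narrow, but a missense variant would merit an adaptor–substrate pulldown and a depletion test in cells that carry it.

Here the translated sequence is identical to the reference. Every base change is silent, so the plasmid makes wild-type CUL3, and there is no altered residue to disturb recruitment. The main practical risk from silent changes in a cDNA is altered expression, which she has checked. Her conclusion stands, and she can proceed with an ordinary rescue.

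1. Record the extra base change on the plasmid map, and keep the sequencing file with the blots.
2. Confirm that the siRNA depletes endogenous CUL3 while sparing the protein made from the new construct.
3. Titrate the plasmid until CUL3 expression is close to the endogenous level.
4. Set up control siRNA with empty vector, CUL3 siRNA with empty vector, and CUL3 siRNA with the resistant construct. Keep total DNA and KLHL3 expression constant.
5. Blot for WNK4, CUL3 and a loading control, and repeat with independent transfections.
6. Read the result in the normal way. If WNK4 rises on depletion and returns toward baseline with the construct, attribute the rise to loss of CUL3. If it stays high, examine transfection efficiency and off-target effects of the siRNA.

The plasmid is approved as a wild-type rescue construct, with no further binding experiments required.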